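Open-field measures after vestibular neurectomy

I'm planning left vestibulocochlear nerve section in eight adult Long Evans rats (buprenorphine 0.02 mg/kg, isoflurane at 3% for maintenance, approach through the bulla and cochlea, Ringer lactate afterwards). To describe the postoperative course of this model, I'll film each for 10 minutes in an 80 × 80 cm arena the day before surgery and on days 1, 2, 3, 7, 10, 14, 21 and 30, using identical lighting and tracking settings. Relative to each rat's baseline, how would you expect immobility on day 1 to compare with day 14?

With each rat serving as its own control and no sham group, day 1 combines vestibular loss with recovery from surgery, while day 14 includes several previous visits to the arena. Could those influences produce the time course by themselves?

Isoflurane is largely cleared within hours, and a perioperative dose of buprenorphine at 0.02 mg/kg should have little effect by the next day. Soreness may add some stillness, but that is modest beside the abrupt loss of one vestibular nerve, which leaves a rat struggling to stand and walk. Habituation usually reduces exploration, so it would increase immobility on day 14 and work against the expected recovery. Shams would be needed to assign an exact share to the nerve section, but your aim is to describe the postoperative course, and these influences are unlikely to change its direction.

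Expect immobility to be well above baseline on day 1 and much lower on day 14. Initially, the imbalance in resting activity between the two vestibular nuclei causes falling, leaning and long motionless periods, interrupted by bouts of circling or rolling. Central compensation reduces that imbalance over roughly the first week. By day 14, immobility should be back around baseline or, quite plausibly, below it, because rats with vestibular lesions often become hyperactive. Head tilt and some circling can persist even once they are moving freely.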